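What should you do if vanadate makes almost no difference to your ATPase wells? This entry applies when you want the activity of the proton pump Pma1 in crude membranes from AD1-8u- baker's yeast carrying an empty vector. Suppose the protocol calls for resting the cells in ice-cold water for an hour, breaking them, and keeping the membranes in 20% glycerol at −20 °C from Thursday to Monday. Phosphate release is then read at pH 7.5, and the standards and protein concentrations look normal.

Change the preparation before replacing reagents. In these membranes, an hour of starvation in cold water plus −20 °C storage makes Pma1 undetectable at pH 7.5 within four days, despite the glycerol. Starvation alone removes about 80% of the activity, and freezing with thawing alone removes about half.

1. Grow a new culture, harvest it without the water rest, and assay the membranes that day, unfrozen.
2. Incubate 3–10 µg of protein for 60 minutes at 30 °C, keeping readings within the phosphate standards.
3. Run replicates with no inhibitor, 400 µM vanadate, 40 µM oligomycin, and both.
4. Calculate Pma1 as the rate with oligomycin minus the rate with both. Vanadate alone also blocks background enzymes, so a small response to it does not prove that Pma1 is active. Report differences within replicate scatter as undetectable.

If even fresh, unstarved membranes are weak, check the preparation and try pH 6–6.5, nearer the pump's optimum. Keep the frozen tubes for protein assays or denaturing gels, and take activity figures from fresh material.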